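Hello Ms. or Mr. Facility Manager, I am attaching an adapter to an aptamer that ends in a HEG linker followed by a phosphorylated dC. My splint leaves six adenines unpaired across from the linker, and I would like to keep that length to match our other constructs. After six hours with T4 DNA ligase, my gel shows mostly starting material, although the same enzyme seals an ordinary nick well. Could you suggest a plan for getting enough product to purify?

Change the six adenines to thymidines first, which should raise your yield by a factor of several tens. HEG typically reaches about 19 Å, but six stacked bases cover about 29 Å. Thymidines can probably loop out and let the ends meet, while adenines stay stacked. Your nick control has no such gap, so it cannot reveal this problem.

Also order a version with two thymidines. That length fits HEG and works best, so it may be worth departing from your other constructs. The looping explanation has no direct structural support, but running these splints side by side will settle your choice.

Use 3.3 µM substrate with 4 µM ligase, 1.25 equivalents each of splint and adapter, and no more than 33 µM ATP. Incubate at 20°C and sample through 20 hours. Extra time should take six thymidines most of the way, but it will not rescue the adenines. Quantify substrate, product and adenylate on a denaturing gel beside a mismatched splint control. Should adenylate accumulate, reduce ATP, verify pairing or extend the incubation.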